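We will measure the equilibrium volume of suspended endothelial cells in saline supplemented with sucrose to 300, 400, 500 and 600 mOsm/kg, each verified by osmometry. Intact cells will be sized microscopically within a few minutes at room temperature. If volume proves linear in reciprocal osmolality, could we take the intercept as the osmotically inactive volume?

One solute represents osmotic stress in general here, which is risky whenever the outcome also responds to the solute's identity. Survival can do so: strong sucrose may damage endothelial monolayers more than nominally matched NaCl, understating their shrinkage tolerance. Results vary among labs, so check that if you later need a survival limit.

Your endpoint, however, is water equilibrium in intact cells under mild, measured osmolalities. Sucrose stays outside over these few minutes, and under such conditions the textbook Boyle–van 't Hoff relation applies. Yes, a straight line would support your reading. Proceed with sucrose alone, plot relative volume against isotonic osmolality divided by test osmolality, and report the intercept with its confidence interval.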